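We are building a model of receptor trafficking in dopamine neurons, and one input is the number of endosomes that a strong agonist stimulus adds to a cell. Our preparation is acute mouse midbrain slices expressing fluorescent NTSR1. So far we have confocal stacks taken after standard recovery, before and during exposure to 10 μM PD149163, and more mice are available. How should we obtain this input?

Start from the slice's history. Suppose a neuron has S surface receptors in the intact brain. Cutting probably releases neurotensin, which internalizes a fraction f before imaging. If agonist then internalizes a fraction a of the remainder, and puncta scale roughly with internalized receptor by a factor k:

added puncta ≈ k × a × S × (1 − f).

Your model needs k × a × S. Baseline subtraction removes existing puncta but leaves the factor (1 − f), so ordinary recovery can give too small an input. Because f is unmeasured, reduce it at the bench by blocking the receptor reversibly.

Recover new slices for 30 minutes at 33 °C and hold them at room temperature, with 1 μM SR48692 present. Move each into drug-free ACSF only at imaging. Take a baseline stack, add 10 μM PD149163, and count puncta every 15 minutes for an hour. Carryover does not prevent a clear response at this dose, although it could distort fitted rates.

The benefit is known only qualitatively, so compare with unprotected slices before fixing the model's input.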